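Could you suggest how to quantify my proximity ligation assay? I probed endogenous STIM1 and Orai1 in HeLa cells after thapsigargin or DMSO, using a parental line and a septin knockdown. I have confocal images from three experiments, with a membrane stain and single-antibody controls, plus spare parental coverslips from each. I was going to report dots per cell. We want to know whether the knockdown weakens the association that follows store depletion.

Measure spot count, area and intensity on your spare parental coverslips, and choose the primary readout before examining the knockdown. Take whichever most reproducibly separates thapsigargin from DMSO.

Store depletion gathers STIM1 and Orai1 into clusters, and spots can enlarge without multiplying. Dots per cell could then stay flat in both lines and hide a real defect. Some labs do see counts rise, and the reason for the difference is untested, so your controls must decide.

In Fiji, outline cells from the membrane stain and subtract background. Set one threshold per experiment from the single-antibody controls, confirming that DMSO spots survive it. Run Analyze Particles with a minimum size to exclude noise. Leave out watershed, circularity filters and any tight maximum size, which would split or discard enlarged spots. Export count, total area and integrated intensity, and divide total area by count for each cell that has spots.

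Then compare the thapsigargin response between lines across your three experiments. Check that area and intensity agree, that modest threshold changes preserve the conclusion, and that it fits calcium entry measurements.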